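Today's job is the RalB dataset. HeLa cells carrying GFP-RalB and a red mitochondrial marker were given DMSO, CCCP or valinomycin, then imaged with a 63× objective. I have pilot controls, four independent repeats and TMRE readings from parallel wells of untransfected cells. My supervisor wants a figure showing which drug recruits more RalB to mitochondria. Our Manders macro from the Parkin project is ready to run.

What catches my eye is CCCP alongside valinomycin. Ral tends to form puncta beside mitochondria with the first and rings with the second. Manders could therefore rank the drugs by geometry and miss the CCCP response entirely. Normalizing to a surrounding ring could even suggest depletion.

I'll start with line profiles for each drug. If peaks are offset, every group gets a proximity score. After median filtering, top-hat filtering and thresholding, I'll count mitochondrial (m), RalB (p) and union (u) pixels in sliding windows. Then I'll average min(m/p, p/m) × (m + p)/(2u) over windows holding both channels and compare the repeat means. I'll fix the window beforehand at whichever power of two best separates the pilot controls.

Support for this index is thin, so I'll vary thresholds, track excluded windows and compare puncta distances with random placements in the same region, particularly where mitochondria bunch around the nucleus. The figure can claim nearness only. A negative needs unchanged proximity plus TMRE confirming depolarization.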